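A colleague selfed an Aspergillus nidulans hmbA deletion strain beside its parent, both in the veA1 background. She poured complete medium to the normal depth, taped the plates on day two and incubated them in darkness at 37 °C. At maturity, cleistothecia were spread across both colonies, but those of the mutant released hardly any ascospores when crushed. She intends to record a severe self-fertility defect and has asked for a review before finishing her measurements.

Taping can exaggerate infertility when the deleted gene is hmbB. Those mutants seem to need intermediate oxygen restriction. They produce some full-sized cleistothecia at the colony margin on unsealed 9 cm plates holding 40–45 mL of agar, and these fill with spores over four to six weeks while viability declines. An uncharacterized mutant would also deserve a comparison of plate conditions.

Her strain, however, lacks hmbA. Such strains need sealing to form normally distributed cleistothecia, and they remain nearly barren even then. Her setup suits the genotype, and her interpretation is sound. She should finish in the ordinary way.

1. Keep the taped plates and score mutant and parent at the same age. Their veA backgrounds already match, which removes one source of timing differences.
2. Note how the cleistothecia are distributed, then pick at least ten from each strain and clean off adhering material.
3. Measure each diameter and crush each body separately in a known volume of liquid.
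4. Count ascospores in a counting chamber, and multiply concentration by volume to obtain the yield per body. Exclude any reddish granular material, and record empty bodies as zeros.
5. Wherever spores can be recovered, plate a counted number, pooling mutant bodies if necessary. Percentage viability is 100 × colonies / ascospores plated. If there are too few to test, report viability as undetermined.
6. Check that the parent behaves normally, with bodies around 180–300 µm across, 100,000 to a million spores in each and roughly 30% viability.
7. State the agar volume, closure, culture age and sampling position alongside the result.

Provided the parent passes that check, she can report the severe defect as planned. There is no reason to delay for several weeks while growing another set on deep, unsealed agar.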